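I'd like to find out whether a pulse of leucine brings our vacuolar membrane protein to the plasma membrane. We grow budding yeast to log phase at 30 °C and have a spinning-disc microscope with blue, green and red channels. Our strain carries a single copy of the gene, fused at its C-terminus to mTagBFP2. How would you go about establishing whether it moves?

I'd start from the fact that you can see your protein only through something joined to it. Such an addition can cover a working surface or provide a new one, so the fusion may go where the original wouldn't. People studying proteins that bacteria deliver into host cells know this well. A reporter enzyme on one end can hinder delivery, possibly by masking a signal, while the other end tolerates it.

Your reporter is mTagBFP2, and its known error is an extra destination. Many of its fusions in budding yeast show a plasma membrane ring in some experiments and none in others. That is unexplained, and it looks exactly like the leucine response you hope to find.

Don't borrow the bacteriologists' remedy of swapping ends, because the suspect fluorophore would come along. Untagged cells and a surface marker can't clear it either. Make a single-copy, C-terminal GFP version with the same promoter and linker. Put both strains through leucine and mock pulses together on at least three days, and tally ringed cells for each day. You can claim movement when rings repeatedly follow leucine in the GFP strain too.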